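It is easy to declare that a protein has four subunits because it leaves a sizing column where four should. It may have six. Passage through the column depends on shape and on how readily the assembly falls apart, as well as on mass, so different assemblies can emerge at the same moment.

Any test that infers identity from movement alone is open to such coincidences, including those used on radioactive tracers.

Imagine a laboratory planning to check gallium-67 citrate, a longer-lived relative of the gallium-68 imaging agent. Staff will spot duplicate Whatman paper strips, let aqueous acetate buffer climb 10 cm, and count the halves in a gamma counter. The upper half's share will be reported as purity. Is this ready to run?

The upper half no more guarantees citrate than the exit time guarantees four subunits. Any unbound metal that climbs will flatter the batch. With gallium-68, that can happen on this paper in this buffer: some stops a fifth of the way up, while some accompanies the citrate almost to the solvent front. Reports conflict even for that isotope, so for a gallium-67 preparation it remains a suspicion.

Before starting, the laboratory should run citrate-free gallium-67 chloride alone. Activity in the upper half would disqualify the method. The replacement to try is the silica-impregnated strip iTLC-SG, in 0.1 M each of sodium acetate and acetic acid, where free gallium-68 travels about a tenth of the way and its citrate nine tenths. Adopt it once separate gallium-67 chloride and citrate strips show a similar gap.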